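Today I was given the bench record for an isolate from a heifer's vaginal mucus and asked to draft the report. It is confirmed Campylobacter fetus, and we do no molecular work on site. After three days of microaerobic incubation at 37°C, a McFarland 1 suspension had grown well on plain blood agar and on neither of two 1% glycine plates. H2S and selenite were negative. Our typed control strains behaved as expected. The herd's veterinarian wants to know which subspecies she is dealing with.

Both glycine plates stayed blank while the plain agar grew, so this was a viable inoculum inhibited at 1%. That plate misleads when an isolate grows on it, because subsp. *venerealis* can withstand up to 1.1% and pass for subsp. *fetus*. I would then need several concentrations and growth above 1.1% to name *fetus*. Here, stronger plates would add nothing, and the negative H2S and selenite results agree with the ordinary reading. I'll report presumptive classical subsp. *venerealis*, state the concentration used and send it for routine genetic confirmation.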